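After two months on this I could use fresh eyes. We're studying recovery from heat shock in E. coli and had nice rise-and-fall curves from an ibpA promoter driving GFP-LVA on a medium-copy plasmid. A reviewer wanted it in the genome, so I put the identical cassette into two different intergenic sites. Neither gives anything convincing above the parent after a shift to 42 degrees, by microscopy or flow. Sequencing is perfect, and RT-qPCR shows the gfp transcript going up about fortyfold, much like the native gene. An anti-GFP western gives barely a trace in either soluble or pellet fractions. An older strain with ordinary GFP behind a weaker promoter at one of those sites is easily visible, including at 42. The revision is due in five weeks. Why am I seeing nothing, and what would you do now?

The LVA tag is very likely getting your GFP destroyed before it can accumulate. It targets the protein to ClpXP and ClpAP, and much may be lost before the chromophore matures. The plasmid supplied many times more protein and may have partly saturated degradation, whereas a single copy can go dark even with a strong promoter. Good transcript induction, little protein in either fraction and a visible untagged GFP all fit, and argue against the locus or aggregation.

The runner-up is poor translation, particularly if you kept the ibpA leader, which contains an RNA thermometer. That should open at 42 degrees, though, and it worked on your plasmid.

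Here is how I would use the five weeks:

1. Start rebuilding now at the site your older strain validates, removing the tag and changing nothing else. In parallel, make an untagged superfolder GFP version with a strong ribosome binding site, which covers weak translation and folding. Allow two weeks, including sequencing.
2. So that the signal itself can fall, build the slower ASV variant at the same time. Skip the intermediate AAV tag, which can also erase a single-copy signal. Tag behavior varies between constructs and may shift with heat shock, so check brightness against the untagged strain and parent. Then block translation with chloramphenicol and spectinomycin, if the strain is sensitive, and follow the ratio of tagged to untagged signal for three hours. GFP-ASV may take hours to halve.
3. Meanwhile, move a clpP deletion into an existing integrant by P1 transduction. Restored fluorescence and a western band would confirm degradation, while continued absence points to translation. Use this only as a diagnostic, since the deletion disturbs heat shock recovery.
4. Run the time course with the parent and plasmid strains alongside, sampling every 5 to 10 minutes initially. For flow, hold untagged samples in chloramphenicol with aeration for 30 to 60 minutes so the GFP matures. Read tagged samples promptly, because degradation continues.

Stable GFP will rise and then decline only by dilution, so report promoter activity as the rate of increase in total fluorescence divided by OD. That should recover your rise and fall.

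As a fallback, collect an RT-qPCR time course of native ibpA and the integrated gfp now. It directly addresses the reviewer's likely concern that the dynamics are a plasmid artifact.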